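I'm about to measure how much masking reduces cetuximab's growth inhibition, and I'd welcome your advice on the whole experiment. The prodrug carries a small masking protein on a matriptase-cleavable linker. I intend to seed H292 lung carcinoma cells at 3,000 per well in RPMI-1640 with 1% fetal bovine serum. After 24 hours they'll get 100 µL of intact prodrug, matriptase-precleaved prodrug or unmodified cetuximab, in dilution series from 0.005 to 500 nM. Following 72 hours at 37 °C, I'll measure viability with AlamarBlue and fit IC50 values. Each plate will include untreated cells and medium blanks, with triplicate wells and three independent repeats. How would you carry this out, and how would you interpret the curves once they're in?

Let's draw the three curves and ask what could move the intact one. H292 cells can express matriptase, and we're leaving the prodrug with them for 72 hours. If 1% were unmasked throughout, our apparent masking would be capped near a hundredfold, and erasing the shift would take extensive cleavage. But we start with only 3,000 cells in 100 µL, their matriptase is largely zymogen or held by its inhibitor HAI-1, and 1% serum brings little active protease along with some inhibitors. We'd expect slight cleavage that might trim a very large shift while leaving a clear separation.

Next, could matriptase carried over with the precleaved sample affect growth? It is diluted along with the antibody, so very little remains around a low-nanomolar or subnanomolar midpoint. An enzyme-only control covers that cheaply.

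At the bench, we'd confirm intact and fully cleaved material on a reducing gel, then make eleven roughly threefold-spaced concentrations in 1% serum medium. We'd replace the seeding medium so that the stated doses are final, fill edge wells with buffer, and read AlamarBlue while untreated wells are still in the linear range. Then we'd subtract blanks, normalise to untreated cells and fit four-parameter curves. Cetuximab mainly slows growth, so we'd let the lower plateau sit above zero and take the midpoint as the IC50.

The plan is sound, and we should see precleaved prodrug close to cetuximab, with intact prodrug well to the right. Intact IC50 divided by precleaved IC50 gives the masking factor in this culture, while precleaved versus cetuximab shows how fully activity returns. If the intact curve hasn't reached its midpoint by 500 nM, we report a lower bound. Only if the shift is unexpectedly small would we need to blot the 72-hour medium or try a non-cleavable linker to distinguish cleavage from weak masking.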